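New histones at a repaired yeast DNA break carry an acetyl mark, yet antibody capture can show no rise in it. Enzymes probably strip the mark almost as it arrives, so deposition goes unseen.

In uridine uptake assays, blocking a cell's other transporters can unexpectedly raise the control reading. The blocker possibly traps uridine inside, including the cell's own, so that retention resembles uptake. Both measurements depend on disposal as well as supply.

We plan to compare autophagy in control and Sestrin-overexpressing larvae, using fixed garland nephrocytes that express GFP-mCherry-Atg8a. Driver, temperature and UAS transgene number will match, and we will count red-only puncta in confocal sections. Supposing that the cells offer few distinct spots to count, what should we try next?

Counting spots infers activity from leftovers, which become scarce when disposal is fast.

| Parallel | Nephrocyte |
|---|---|
| Acetyl mark or uridine | Reporter |
| Erased mark | Dim, active cell |
| Trapped uridine | Bright, blocked cell |

These cells probably digest the reporter rapidly, so counts could rank the genotypes backwards. Here, though, disposal is the process of interest, and we can read it directly as lost signal.

Set aside puncta and the irregular mCherry signal. Measure background-subtracted whole-cell GFP, average within each animal, and divide by the control mean. Score values below one as more autophagy. Because labs report mixed results, check first that Tor RNAi lowers GFP and Atg5 RNAi raises it.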